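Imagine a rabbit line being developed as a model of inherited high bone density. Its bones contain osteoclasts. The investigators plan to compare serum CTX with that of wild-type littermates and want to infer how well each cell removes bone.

CTX production is roughly osteoclast number times output per cell, plus any other release of the fragment. A total therefore cannot fix output per cell. Indeed, Snx10-deficient mice can have about 2.5-fold normal CTX with osteoclasts that barely resorb in culture, though rabbits need checking separately. Dividing by TRAcP 5b assumes normal enzyme secretion, which the defect might impair. So measure both terms directly: differentiate equal numbers of mutant and wild-type precursors on bone slices, using spleen for both if bone fills the marrow, and divide pit volume by osteoclast count. Call poorly resorbing cells defective.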